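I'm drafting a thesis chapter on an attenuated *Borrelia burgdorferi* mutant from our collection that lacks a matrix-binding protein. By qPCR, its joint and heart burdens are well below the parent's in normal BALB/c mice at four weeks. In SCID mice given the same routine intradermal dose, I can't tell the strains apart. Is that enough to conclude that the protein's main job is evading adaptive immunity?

Tissue burdens reflect dose as well as fitness, and in permissive SCID mice a poor colonizer can catch up, probably because burdens plateau. Your match is therefore inconclusive. Evidence for this masking is sparse, so check directly by testing both strains in SCID mice at your routine dose and at least tenfold lower. If they separate where the parent still infects reliably, confirm in fresh mice with a complemented strain. Favor immune evasion only if they stay equivalent near the parent's infectious threshold and the defect in normal mice emerges alongside adaptive responses.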